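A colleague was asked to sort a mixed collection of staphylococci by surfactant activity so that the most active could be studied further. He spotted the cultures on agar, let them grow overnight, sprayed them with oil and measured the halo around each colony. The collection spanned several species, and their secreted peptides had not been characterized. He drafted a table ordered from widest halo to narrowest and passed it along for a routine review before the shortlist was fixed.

Most people would begin with halos, as he did, and they serve well as a preliminary screen. A final ranking needs more, because a surfactant must move outward to make a halo. Staphylococci differ in their phenol-soluble modulins, and the poorly soluble ones apparently stay close to the cells. The most active colony extract could belong to an isolate well down his table, and repeating the spray would never reveal it. Nobody knows how common or large this error is, so he should add a drop-spreading assay for every isolate.

1. Spot 5 µL of each culture on two sets of 1.5% tryptic soy agar plates, using at least three independent cultures. Grow both sets equally long, such as 18–24 hours at 37°C.
2. Mist one set with oil, photograph at once, and measure from colony edge to halo edge.
3. Scrape each colony from the other set into 500 µL of sterile water and vortex for 10 seconds. If colony sizes differ, match the suspensions by optical density.
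4. Set 20 µL on flat Parafilm, photograph after one minute, and measure the diameter. Run water, 1% SDS and a nonproducer extract alongside.
5. Calculate relative spreading as (sample − water) / (SDS − water). Use twofold dilutions if the strongest extracts plateau.
6. Rank each assay separately, treating differences within replicate error as ties, and plot spreading against halo width. Retest isolates that disagree and report both values without averaging.

Strong spreading with a narrow halo suggests surfactant held at the colony. The reverse suggests that it has entered the agar or is too dilute in the extract. He should shortlist by drops for recoverable activity and by halos for reach, calling an isolate inactive only if both are negative.

The normalization and ranking rules are sensible but unvalidated. Neither assay gives peptide concentration, and water may leave very hydrophobic peptides behind.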